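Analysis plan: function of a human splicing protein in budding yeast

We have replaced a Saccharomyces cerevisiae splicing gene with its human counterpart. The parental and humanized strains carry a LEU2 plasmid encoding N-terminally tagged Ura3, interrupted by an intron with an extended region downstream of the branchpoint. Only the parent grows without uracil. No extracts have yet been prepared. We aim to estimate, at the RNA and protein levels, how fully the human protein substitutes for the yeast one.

The main decision is which reporter to measure. Growth requires less product than gels or blots do, so the existing construct may give almost no signal in either strain and make replacement look more complete than it is. We will select reporters separately for each assay.

1. We will build at least four branchpoint-to-acceptor spacings, from the intron's native distance to the current extended one. We will avoid nearer acceptors and very short spacing. Distances that work in fission yeast may not transfer, so we will calibrate this intron directly.
2. Every construct will be tested in both strains by RT–PCR, immunoblotting, growth without uracil and 5-fluoroorotic acid counterselection. Cultures for extracts will contain uracil and lack leucine.
3. The growth comparison will use a weak construct that supports only the parent.
4. The molecular comparison will use an intermediate construct with parental product well above background and a clear reduction in the humanized strain. Growth of both strains will not disqualify it. If the existing reporter already gives a clear parental signal, we will use it throughout.
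5. Using fresh transformants, we will quantify spliced RNA with an exon-junction primer, checked for specificity on plasmids with and without the intron. The plasmid's LEU2 transcript will be the reference. Provided amplification efficiency is nearly perfect, relative abundance will be calculated as 2^(Ct of reference − Ct of spliced product). We will report the humanized-to-parental ratio.
6. Every gel and blot will include the efficient construct as a detection control. We will also look for tagged, truncated protein as evidence of reporter expression.
7. If these controls work but both strains lack spliced product, we will record the comparison as below detection and repeat it with a stronger reporter. It will not count as equal splicing.

The final figure will present the full series, linking growth to RNA and protein.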